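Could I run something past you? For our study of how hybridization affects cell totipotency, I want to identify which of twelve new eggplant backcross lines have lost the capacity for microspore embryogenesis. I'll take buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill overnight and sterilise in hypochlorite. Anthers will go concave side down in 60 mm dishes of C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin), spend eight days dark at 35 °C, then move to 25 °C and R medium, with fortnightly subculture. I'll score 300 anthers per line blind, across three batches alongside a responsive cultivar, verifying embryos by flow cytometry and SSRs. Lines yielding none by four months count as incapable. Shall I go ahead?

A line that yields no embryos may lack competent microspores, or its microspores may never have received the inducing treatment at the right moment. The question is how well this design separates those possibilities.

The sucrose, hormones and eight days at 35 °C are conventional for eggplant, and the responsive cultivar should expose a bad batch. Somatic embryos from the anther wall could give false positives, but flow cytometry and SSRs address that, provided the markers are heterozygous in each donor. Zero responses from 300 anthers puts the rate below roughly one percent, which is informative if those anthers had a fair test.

Is one induction medium a fair test for twelve new genotypes? Staging is checked directly, but the suitability of the medium is only assumed. A conventional recipe is one that works for the material it was developed on, and responses to growth regulators vary widely with genotype. Introgressed segments could shift hormone sensitivity enough that this much 2,4-D and kinetin produces callus instead of embryos. Such a line would fail in all three batches while the cultivar performed well. The one percent limit would then describe its response to C medium and say little about its capacity. Because hybridization could cause either a changed requirement or a true loss, the design confuses the very things the study needs to distinguish.

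Separating them requires a substantially different induction treatment, since extra anthers or extra months only repeat the first. Dropping the auxin and lowering the sugar gives a strong contrast, and half-strength MS with 15 g/L sucrose and 2 mg/L zeatin riboside is a recipe of that kind used for eggplant anthers.

Before the full screen, run every line on both media, with three replicates of 15 anthers each, recording callus separately from embryos. Scale up the remaining negatives on both. Any verified microspore embryo establishes capacity, while continued failure shows only a lack of response under those conditions.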